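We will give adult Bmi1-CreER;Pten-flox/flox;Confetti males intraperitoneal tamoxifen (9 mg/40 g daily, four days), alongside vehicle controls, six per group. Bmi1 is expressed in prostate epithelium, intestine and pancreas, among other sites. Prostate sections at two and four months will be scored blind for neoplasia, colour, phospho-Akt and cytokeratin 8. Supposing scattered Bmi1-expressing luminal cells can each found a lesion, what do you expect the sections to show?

Pten loss activates Akt within the recombined cell, and its descendants inherit any Confetti colour. Deletion also occurs in other organs, but a systemic influence would act broadly and would not explain discrete, single-colour foci with high phospho-Akt beside normal epithelium. Sparse recombination also leaves their surroundings largely wild type.

I expect scattered foci of hyperplasia and prostatic intraepithelial neoplasia at two months, becoming larger and more advanced by four. They should be positive for cytokeratin 8 and phospho-Akt, and labelled lesions should mostly be one colour each, consistent with single founders. Some will be uncoloured because Pten and Confetti recombine separately. Vehicle prostates should be normal and essentially unlabelled.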